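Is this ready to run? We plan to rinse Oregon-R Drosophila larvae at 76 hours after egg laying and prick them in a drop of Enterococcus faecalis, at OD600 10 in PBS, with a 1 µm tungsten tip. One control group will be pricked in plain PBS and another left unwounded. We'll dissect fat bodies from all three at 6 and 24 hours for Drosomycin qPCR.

Most reviewers would ask whether injury alone induces immune genes, but your sterile wound group at both times already deals with that. My hesitation is that you need an animal's insides undisturbed after opening the wall that holds them under pressure. Anything soft and mobile tends to follow the escaping fluid through such an opening.

In larvae of this stage pricked in PBS, gut and fat body regularly come out, and you should expect the same in a bacterial suspension, even with that fine tip. Both wounded groups would be depleted, and some of the remaining fat bodies would be torn. You could then read the effects of direct damage as the response of an intact organ to a distant wound.

So make one change first, and do the pricking under mineral oil. Experience at the bench is that it keeps the organs inside, though the mechanism is untested. Dip the rinsed larvae briefly in your suspension, then transfer them to 50 µL of oil on a pad of about eight parafilm sheets. The bacteria coating them will still infect. Both control groups go straight into clean oil. Puncture laterally in abdominal segment 7 or 8, and keep all three groups in oil on ice for ten minutes before feeding them. Reject larvae with protruding tissue, and dissect wounded animals only if they have a melanised clot at the site.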